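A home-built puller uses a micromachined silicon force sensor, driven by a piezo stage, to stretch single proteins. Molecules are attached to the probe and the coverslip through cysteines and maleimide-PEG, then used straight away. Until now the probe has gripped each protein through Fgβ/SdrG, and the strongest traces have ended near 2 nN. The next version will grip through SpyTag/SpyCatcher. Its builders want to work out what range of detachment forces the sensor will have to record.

A detachment force belongs to whichever link in the chain fails first. At a given loading rate, therefore:

F(detach) ≈ min[F(probe anchor), F(handle), F(coverslip anchor)].

Raising the middle term seems unable to lower the result, but that assumes the anchors stay the same. Fresh maleimide-thiol adducts have a relatively weak, closed succinimide ring, and tension promotes its hydrolysis to a stronger, open form. Each anchor term thus depends on earlier pulls.

A reversible grip releases and rebinds, so surviving anchors, particularly on the probe, can strengthen. A covalent grip takes each tether to failure in one pull, probably with the rings still closed. The expression becomes:

F(detach, covalent) ≈ F(weaker ring-closed anchor).

It follows that the builders should keep their sensor range and expect a maximum below 2 nN. The mechanism is inferred and predicts no particular value, so a pilot must supply that.

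To check it, they can hydrolyze both anchors in mildly alkaline buffer, confirm that the protein still folds, and compare treated and untreated single tethers at equal loading rates. Higher medians and upper percentiles after treatment would implicate the closed ring.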